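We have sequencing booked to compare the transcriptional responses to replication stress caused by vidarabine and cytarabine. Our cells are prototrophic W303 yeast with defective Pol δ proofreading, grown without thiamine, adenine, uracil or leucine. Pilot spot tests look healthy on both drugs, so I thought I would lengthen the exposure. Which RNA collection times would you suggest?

Postpone choosing times, because you could end up sequencing essentially unstressed cells. Your medium permits enough uptake, but yeast performs the first phosphorylation of these drugs poorly. Longer exposure or an extra transporter would leave that weakness in place.

Integrate human adenosine kinase together with human deoxycytidine kinase, since the latter alone may activate too little vidarabine. Keep your medium, verify both proteins, and titrate each drug starting near 10–20 μM. Once the mutant slows relative to a similarly engineered parent, collect RNA before and during the onset of that slowing, with matched untreated samples.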